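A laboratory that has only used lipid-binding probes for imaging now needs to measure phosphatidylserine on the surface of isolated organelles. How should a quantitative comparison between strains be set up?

I would measure binding of purified GFP-Lact-C2 to intact organelles in a fluorometer and normalise to phospholipid phosphate. It reports phosphatidylserine (PS) on the cytosolic face and, unlike annexin V, needs no calcium, which can aggregate membranes and activate scramblases.

- Prepare the strains side by side, at least three times independently. Check purity with marker blots and integrity by protease protection of a luminal protein.
- Titrate the probe, starting around 10 nM to 1 µM, against a fixed amount of membrane. Choose a concentration at which doubling the membrane doubles the signal.
- Incubate for 20–30 minutes at a fixed temperature, then remove free probe by flotation. Pelleting is quicker, but also brings down probe aggregates.
- Measure fluorescence and lipid phosphate in the same recovered fraction, using phosphate-free buffers throughout.
- Include unstained membranes, probe alone and a non-binding probe mutant to establish background. In yeast, also measure organelles from a cho1Δ strain, which makes no PS, and subtract their signal per phospholipid, since any PS-independent signal makes losses look smaller. This background may vary with the medium, so grow all strains in the same one, with the 1 mM ethanolamine that cho1Δ needs.
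- Run liposomes containing 0–20% PS each time to check the responsive range. Binding also depends on curvature and other lipids, so this calibration is approximate.

Report each strain relative to its same-day parent after subtracting background from both, with statistics based on independent preparations. Also measure total PS by thin-layer chromatography or mass spectrometry, to distinguish altered abundance from altered sidedness. If the organelles are large but hard to purify, confocal imaging with an organelle marker is a good alternative.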